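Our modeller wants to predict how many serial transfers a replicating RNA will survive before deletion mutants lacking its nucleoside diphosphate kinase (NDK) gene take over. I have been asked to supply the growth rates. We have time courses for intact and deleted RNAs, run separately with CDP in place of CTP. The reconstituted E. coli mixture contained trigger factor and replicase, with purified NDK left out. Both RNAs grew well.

The deleted RNA got its CTP from somewhere. If that was contaminating host NDK, these rates describe our reagent batch, and the forecast will understate the gene's value in a system that truly depends on it. Better curve fitting cannot fix that.

Before handing over numbers, I will remake the mixture without trigger factor. Its NDK activity can outlast stringent purification, so discarding this nonessential chaperone makes more sense than adding columns for it. Every other tagged protein will go through two stringent affinity runs. Ribosomes get two washes with 0.33 M KCl and 1% Triton X-100 in their buffer, followed by low-salt exchange.

With only one laboratory's preparations as precedent, I need my own check. I will follow ATP production from ADP plus CTP in the components and final mixture, alongside no-CTP controls and NDK standards. Then I will confirm that NDK mRNA stimulates replication.

Both growth rates need remeasuring, because cleaning may also reduce translation and slow the intact RNA. Those new rates are what the modeller should use.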